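A parasitologist would naturally assume that a male-sterility mutation stops mattering once fertilisation is over. Yet rodent malaria parasites lacking map2, although stable in blood, leave fewer copies of their identifying barcode than expected in mosquitoes. The deletion possibly impairs later development as well.

A microbiologist might equally trust Zymomonas bacteria lacking ATP synthase's catalytic portion as a blank for that enzyme. When starved, however, they also make ATP poorly by other routes, for unknown reasons, so subtraction can exaggerate the synthase's contribution. Whatever their mechanisms, both tools alter something they were trusted to preserve.

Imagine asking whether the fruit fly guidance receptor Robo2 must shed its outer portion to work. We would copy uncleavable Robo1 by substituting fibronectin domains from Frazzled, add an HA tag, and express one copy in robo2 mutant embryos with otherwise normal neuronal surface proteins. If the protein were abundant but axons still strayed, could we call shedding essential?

Once more, a single sweeping change is standing in for the loss of a single function. The phenotype will add up everything that the change breaks. The swap takes the place of the deletions, and cooperation with other surface proteins is what we are trusting it to preserve. Losing that cooperation would inflate shedding's apparent importance.

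For Robo2 this is only a suspicion, but the design does fail in its sibling Robo3. In cultured cells, swapped Robo3 is cut just as before and no longer detectably binds RPTP69d, a partner that increases its surface abundance. Unlike a gene deletion, then, the swap may not even remove its target.

Find Robo2's own cut, for example by mass spectrometry, and try small alterations around it. Require reduced cleavage and less released ectodomain. Compare Slit binding, RPTP69d binding and surface levels with wild type, with and without added RPTP69d. Unless a variant separates cleavage from partner binding, do not attribute the straying axons to shedding alone.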